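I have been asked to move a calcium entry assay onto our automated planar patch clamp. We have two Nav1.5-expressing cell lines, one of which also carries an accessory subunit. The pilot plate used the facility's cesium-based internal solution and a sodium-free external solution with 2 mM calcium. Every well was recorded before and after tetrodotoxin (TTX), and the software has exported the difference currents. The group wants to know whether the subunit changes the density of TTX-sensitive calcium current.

Before I compare the lines, I need to ask which ions TTX stops. Cs⁺ passes slightly through Na⁺ channels, and there is far more Cs⁺ inside than Ca²⁺ outside. The toxin blocks both flows, so each exported trace is inward Ca²⁺ current plus outward Cs⁺ current. A line with real Ca²⁺ entry could score zero or even outward. A chip dialyzes the cell as a pipette does, so the essential change is to put impermeant N-methyl-D-glucamine (NMDG⁺) in the internal reservoir.

1. I will mix 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, and bring it to pH 7.3 with HCl, expecting to need nearly equimolar acid. Tris base will correct any overshoot. No salt or titrant may contain Cs⁺, K⁺ or Na⁺.
2. Outside, I will use 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4 with HCl. I will measure both osmolalities and keep the internal one slightly lower.
3. I will flush the old solutions from the fluidics and confirm that the seals hold.
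4. From −100 mV, I will step from −90 to −25 mV in 5 mV increments, then repeat in at least 10 µM TTX.
5. For each well, I will calculate (control − TTX)/capacitance. Outward differences or negative reversal potentials will send me back to check dialysis time and drift before any averaging.
6. I will confirm that the inward current vanishes when holding at −50 mV and survives 100 µM Ni²⁺ and 1 µM verapamil.
7. I will compare whole current–voltage curves, with identical solutions for both lines.

Outward currents do occur in Nav1.5 lines, but masking there is plausible rather than established. Running each line with both internal solutions will tell me how much it matters in ours.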